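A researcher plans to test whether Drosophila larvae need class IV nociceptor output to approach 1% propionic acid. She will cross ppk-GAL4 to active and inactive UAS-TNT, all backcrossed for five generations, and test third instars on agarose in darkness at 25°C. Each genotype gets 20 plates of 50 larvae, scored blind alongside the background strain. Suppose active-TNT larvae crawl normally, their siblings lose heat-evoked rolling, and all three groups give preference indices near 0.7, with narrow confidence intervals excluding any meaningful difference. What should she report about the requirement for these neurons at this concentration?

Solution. An unchanged preference is informative only if the neurons were blocked and the assay could have revealed a loss, so the first question is whether the toxin worked. Tetanus toxin light chain cleaves neuronal synaptobrevin and suppresses evoked release. Heat-evoked rolling depends on class IV neurons, and its loss in siblings of the same genotype shows that this driver and effector disable their output. Using siblings also spares the test animals a noxious experience. Some toxin-resistant signalling is imaginable, but nothing here suggests it, and naming the manipulation in the conclusion covers that limit.

The second question is whether an unrelated difference could have cancelled a real defect. Active-TNT larvae crawl normally, so their distribution is unlikely to reflect an inability to move. Five backcrosses reduce background differences, inactive TNT controls for transgene expression, and the background strain agrees with both. Darkness removes light avoidance, which matters because class IV neurons also sense bright light.

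The third concerns sensitivity. An index near 0.7 shows strong attraction and leaves ample room for the decrease that a requirement would predict. Larvae sharing a plate can influence one another, but twenty plates per genotype supply proper replication, and scoring is blind. Most importantly, the intervals exclude a meaningful difference, so the result supports equivalence rather than merely failing to reach significance.

The last is whether acid sensing complicates the interpretation. Nociceptors could contribute to responses at stronger, irritating concentrations, while olfactory and gustatory neurons offer plausible routes to attraction towards a fermentation product. Class IV neurons might even respond to 1% acid or contribute redundantly. Neither possibility conflicts with their output being dispensable for approach at the dose she asked about.

She should report, with high confidence and no further experiments, that TNT-sensitive output from class IV neurons is not required for third instars to approach 1% propionic acid under these conditions. The preference indices, their intervals and the loss of rolling together make this a sound negative result.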